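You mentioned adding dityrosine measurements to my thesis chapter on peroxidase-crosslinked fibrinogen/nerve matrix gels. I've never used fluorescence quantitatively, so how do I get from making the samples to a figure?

I'd make the gels directly in a plate, follow their fluorescence as they crosslink, and plot the increase. Run one pilot plate first to settle the timing and gain.

- Prepare your formulations, plus fibrinogen alone and matrix alone at each concentration used, all with the same enzyme and peroxide doses. Keep them at the same pH, around 7.4, because dityrosine fluorescence is pH sensitive. Give each a no-peroxide control to track drift. Include buffer and no-enzyme wells too.
- Pipette 100 µL per well in triplicate into a black 96-well plate, reverse pipetting to avoid bubbles.
- Read from the top at about 315 nm excitation and 410 nm emission. Choose a gain that puts your brightest finished gel at about 70% of the detector's range, then keep it fixed.
- Take a baseline, mix in freshly diluted peroxide (water for the controls), and read every minute at your usual gelling temperature for an hour, or until the signal levels off.
- Subtract each well's baseline, then check the matrix-only curves. Enzyme and peroxide together can lower the matrix's own fluorescence early on, which no-peroxide controls miss. If yours dip, zero those curves at their lowest point and report the drop separately. Blends may hide a similar loss, so treat a difference as unresolved if adding the drop back changes your conclusion.
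- Repeat with at least three independent preparations, ideally from different matrix batches. Average the triplicates, so that each preparation counts as one replicate.

For the figure, show mean time courses with standard deviations in one panel, and final increases with a dot per preparation in another. Plot each blend beside the sum of its components, since they may not be additive. Compare formulations by ANOVA with preparation as a blocking factor. An emission scan from 350 to 500 nm makes a good third panel, as a new peak near 410 nm supports the dityrosine assignment.

Label the axis "Change in fluorescence (a.u.)" and treat it as a relative measure. Cloudiness distorts the signal, especially if you add thrombin, so also check absorbance at 600 nm in a clear plate. If the gels differ much in turbidity, or you need absolute amounts, acid hydrolyze them and measure against a dityrosine standard by HPLC or LC-MS.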